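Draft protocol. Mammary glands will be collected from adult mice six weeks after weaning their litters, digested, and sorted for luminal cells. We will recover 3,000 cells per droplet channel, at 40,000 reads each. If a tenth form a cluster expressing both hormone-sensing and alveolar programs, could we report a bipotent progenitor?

Comments. The draft assumes that formerly connected units arrive singly. Any that remain together will register as one with pooled contents, much as several nanoparticles blur into one microscope spot. Here two lineages under one barcode would imitate your progenitor.

Light loading cannot exclude this. Estimated doublets can reach some 30% in sorted epithelia, probably from undigested junctions, so treat the cluster as suspect.

1. Cluster samples separately, retaining proliferating cells.
2. Check for counts above both parents, no unique markers and concentrated DoubletFinder calls.
3. Average the parents' mean normalized profiles, and check for a correlation of at least 0.99, exceeding either parent's.
4. If all hold, remove it as putative doublets. Otherwise, seek in situ and lineage-tracing support before naming it.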